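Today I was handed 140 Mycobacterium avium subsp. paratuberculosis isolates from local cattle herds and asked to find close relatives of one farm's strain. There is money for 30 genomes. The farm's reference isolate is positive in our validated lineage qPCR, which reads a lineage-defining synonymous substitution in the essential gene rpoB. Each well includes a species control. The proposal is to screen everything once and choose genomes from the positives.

Before dropping negatives, I should ask whether a close relative could be among them. That happens when an assay detects a dispensable gene, such as lmo1118 in Listeria CC9. A deletion removes the signal while leaving the rest of the genome almost unchanged, and negatives then need assigning to other lineages before they can be excluded.

Our target, though, sits in rpoB. A cell cannot delete that gene and still grow into an isolate. This organism is also highly clonal and accumulates substitutions slowly, so replacement or reversion of that exact base in a recent relative is very unlikely. With a working species control, a negative is good evidence of a different lineage. Typing all the negatives further would use reagents without changing my selection.

I will follow the proposal. I'll run the assay with the usual controls, repeat wells whose species control fails, and set valid negatives aside. Then I'll choose up to 30 positives across herds and dates and compare their genomes with the reference. Any unsequenced positives will remain candidates.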